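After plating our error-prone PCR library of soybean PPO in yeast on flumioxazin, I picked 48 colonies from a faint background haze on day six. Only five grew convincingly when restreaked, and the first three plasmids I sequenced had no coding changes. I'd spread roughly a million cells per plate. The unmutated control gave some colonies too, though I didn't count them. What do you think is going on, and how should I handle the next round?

Most likely the selection is too weak at that density, so you picked background growth plus a few spontaneous host mutants. Late colonies that fail restreaking suggest escapes, while stable resistance without coding changes suggests host changes such as increased drug efflux. Higher plasmid copy number or expression is the next possibility.

1. Test the five survivors first. Retransform their plasmids into fresh yeast alongside unmutated PPO, and sequence the remaining two. If resistance doesn't transfer, it came from the host. If it transfers without a coding change, sequence the whole plasmid.

2. Reset the dose. Plate the unmutated control at about 100,000 cells per plate on one, two, four and eight times your current concentration, watching for precipitate. Plates can need hundreds of times the enzyme IC50. Take the lowest dose that stays clean for five days. Use fresh stock, cooled agar and medium near pH 5.5 to 6, because flumioxazin hydrolyzes quickly at neutral pH and above. If the haze persists, compare a lower pH, with matched drug-free plates, since acidity can strengthen or weaken a PPO inhibitor in yeast. Keep lighting consistent, since it affects toxicity.

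3. Check the host and vector. Native HEM14, if present, could support growth regardless of your variant, so use a deletion strain. Select on glycerol and ethanol, since the deletion strain can still grow on glucose. A centromeric plasmid with a modest promoter reduces resistance from overexpression.

4. Check the library. Sequence 10 to 20 unselected clones, looking for about one to three amino acid changes each. If many are wild type, remake it with less template and a DpnI digest.

5. Screen at the lower density, using enough plates to cover the library about threefold. Count library and control colonies, with drug-free dilutions for viable counts. Similar frequencies mean most colonies are background.

6. Pick distinct colonies around days three to four (later if growth on glycerol and ethanol is slow), restreak on drug, and retransform before sequencing.

If host mutants still dominate, pool the survivors, recover their plasmids through E. coli, and reselect in fresh yeast. This strongly enriches for plasmid-borne resistance, and you could try it on your existing plates now.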